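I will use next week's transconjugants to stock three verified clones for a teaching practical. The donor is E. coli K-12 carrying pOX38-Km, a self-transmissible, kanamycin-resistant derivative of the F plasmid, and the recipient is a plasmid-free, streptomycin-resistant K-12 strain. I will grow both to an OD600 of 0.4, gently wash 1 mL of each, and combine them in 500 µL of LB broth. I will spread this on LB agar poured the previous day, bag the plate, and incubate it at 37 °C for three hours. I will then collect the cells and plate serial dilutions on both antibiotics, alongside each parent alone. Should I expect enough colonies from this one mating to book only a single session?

At an OD600 of 0.4, each millilitre holds roughly two hundred million cells, so you will start with about that many of each parent. Even if only one recipient in ten thousand acquired the plasmid, you would have around twenty thousand transconjugants. Transfer of pOX38-Km is derepressed, and between K-12 strains it is normally far more efficient than that. Your recipient also has no resident F plasmid to exclude it.

Half a millilitre is a lot to spread on a day-old plate, and bagging it will slow drying, so the cells may spend much of the mating in a liquid film. That would matter for plasmids with short, rigid pili, which need cells held together on a surface. F makes long, flexible, retractile pili and transfers well in broth. Your mixture will contain nearly a billion cells per millilitre, so contacts will be frequent whether or not the liquid soaks in.

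Washing could shear some pili, but you are doing it gently, and growing donors rebuild them within minutes at 37 °C. Transfer itself also takes only minutes, which leaves ample time within three hours for both mating and expression of kanamycin resistance.

The remaining question is whether the colonies will be real transconjugants. A donor could mutate to streptomycin resistance, but such mutants typically occur at around one in a billion cells, far below the expected transfer frequency. They should vanish at the dilutions that give you separate colonies, and your parent-only plates will reveal any failure of selection.

You can book a single session and proceed as planned. I am very confident that this mating will yield many more colonies than the three you need to verify and stock.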